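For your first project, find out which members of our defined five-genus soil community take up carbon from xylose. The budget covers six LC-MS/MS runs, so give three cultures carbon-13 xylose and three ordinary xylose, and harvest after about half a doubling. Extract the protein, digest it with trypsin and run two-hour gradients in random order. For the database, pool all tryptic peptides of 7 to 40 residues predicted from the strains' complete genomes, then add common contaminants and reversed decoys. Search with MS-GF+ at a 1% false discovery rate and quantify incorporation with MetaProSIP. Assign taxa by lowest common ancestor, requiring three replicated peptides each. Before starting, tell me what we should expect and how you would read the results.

After half a doubling, roughly 30% of the community's protein should be new, so I expect consumers to show an ordinary isotope envelope with a smaller, heavier one beside it. Heavy peptides will mostly escape identification by MS-GF+, but that should not matter, because the surviving light forms give MetaProSIP its starting points. The ordinary-xylose cultures will show how often coeluting ions imitate a heavy envelope. Five genomes make a manageable search space, and distinct genera should supply plenty of unique peptides, although a rare member may miss the three-peptide threshold.

The database needs some care. If I reverse the pooled peptides individually, their terminal lysine or arginine moves to the front, and the decoys may compete poorly with tryptic targets. That could make a nominal 1% false discovery rate optimistic, and it is easily avoided.

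My larger concern is that a genus eating its neighbour's labelled acetate would also become heavy. The short incubation limits this, but metabolites can pass between cells within minutes. Earlier, higher enrichment would favour direct use, yet I have one time point, and a direct consumer that also eats unlabelled carbon could resemble a cross-feeder. I doubt these six runs can separate them. Both do acquire carbon from xylose, however, which is the question we are asking, so extra cultures are unnecessary.

I will run the experiment as designed, generating the decoys by reversing whole proteins before digestion. I will call a genus labelled when at least three replicated, genus-specific peptides show heavy envelopes absent from the controls. For each, I will report the enrichment of the new protein separately from the fraction of protein labelled, which mainly reflects synthesis. A well-covered genus without label will count as showing no detectable assimilation in this window, and a poorly covered one as unresolved. Positive genera will be described as assimilating xylose-derived carbon, directly or through a neighbour.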